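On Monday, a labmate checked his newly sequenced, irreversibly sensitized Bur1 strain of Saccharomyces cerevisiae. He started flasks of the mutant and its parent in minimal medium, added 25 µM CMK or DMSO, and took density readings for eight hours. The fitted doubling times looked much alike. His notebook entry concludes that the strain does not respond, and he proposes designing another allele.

Calling this strain insensitive could discard a good allele. In liquid, Bur1 inhibition can begin fading within about one cell cycle, so his curves may mainly reflect recovery. Agar can sustain arrest for days.

He should spot both strains in matched threefold dilutions, reaching isolated colonies, on 10 µM CMK and DMSO plates. After two to three days at 30°C, drug-dependent failure of only the mutant confirms sensitivity. In flasks, he should assay substrate phosphorylation at 15 minutes or redose every 20–30 minutes. Because labs disagree, he should check recovery by blotting through 90 minutes.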